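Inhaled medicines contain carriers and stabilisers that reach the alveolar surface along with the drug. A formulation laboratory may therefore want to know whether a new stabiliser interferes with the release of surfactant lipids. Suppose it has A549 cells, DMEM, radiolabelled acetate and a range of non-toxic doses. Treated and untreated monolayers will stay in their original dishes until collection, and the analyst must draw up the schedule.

Most analysts would first grow the cells for three weeks, until they stop dividing, store lipid and regain surfactant protein A. These changes resemble maturation, but they accompany failing respiration and cell death. Secretion per unit protein peaks around day 7, and phosphatidylglycerol synthesis dwindles to almost nothing by day 25. An old control leaves little output for a stabiliser to inhibit.

Instead, plate 3,000 cells/cm² in low-glucose DMEM with 10% serum, feeding every two to four days. On day 5, apply stabiliser or vehicle in serum-free medium with 0.5 µCi/mL carbon-14 acetate. Collect medium and cells on day 7. Extract and count the medium lipids, multiply counts per millilitre by medium volume, and divide by cell protein. Because dying cells shed membrane lipid, stain unlabelled companion cultures with annexin V and propidium iodide.

The best day is only approximately known, so compare days 4, 7 and 10 if your medium or density differs. The schedule may not suit primary, air–liquid interface or three-dimensional cultures.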